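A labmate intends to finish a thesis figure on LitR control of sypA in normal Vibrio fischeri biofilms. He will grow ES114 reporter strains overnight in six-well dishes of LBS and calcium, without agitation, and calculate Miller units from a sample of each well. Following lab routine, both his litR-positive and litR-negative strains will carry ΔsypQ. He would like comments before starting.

The figure also needs both strains with sypQ intact, because the roughly twofold increase from deleting litR shrinks to almost nothing in that background. He should assay samples from all four, then lyse each well's remainder, surface and wall growth included. That recovery step is worth trying, though nobody has validated it here. Lysis must be complete by microscopy, and activity per unit protein must clearly exceed a promoterless control. If whole-well fold changes agree, his routine pair will do. If not, he should build the figure on the intact pair's whole-well values.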